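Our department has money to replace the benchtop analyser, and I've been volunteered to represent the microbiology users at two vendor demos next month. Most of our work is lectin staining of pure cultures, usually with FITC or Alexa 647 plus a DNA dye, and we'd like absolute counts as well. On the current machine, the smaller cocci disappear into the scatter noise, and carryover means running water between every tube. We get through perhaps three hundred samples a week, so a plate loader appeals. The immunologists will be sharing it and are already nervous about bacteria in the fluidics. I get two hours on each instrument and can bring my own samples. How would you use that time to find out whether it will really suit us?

I'd spend most of the time on your smallest cocci and on carryover. Bring identical fixed aliquots to both demos, run them on your current machine first, and clear them with the vendors.

1. Test detection (40 minutes). Run filtered buffer, reagents alone, then unstained, single-stained and dual-stained cocci. Compare side scatter and DNA dye triggering, since poor scatter matters less if fluorescence finds every cell. Include a weak lectin binder and its sugar competition control in both colours.

2. Measure carryover (25 minutes). Follow your densest, stickiest sample with three buffer wells, with and without automatic washing. I'd want below 0.1% in the first blank after subtracting background.

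3. Check counts (25 minutes). Run four tenfold dilutions from about 10 million cells per ml, comparing volumetric counts with counting beads. Undercounting at the top suggests coincidence.

4. Try the loader yourself (20 minutes). Time 24 wells with the washes you actually need, repeating one sample first and last to check drift.

5. Run the cleaning cycle (10 minutes). Invite an immunologist to inspect the blank afterwards, and ask about bleach compatibility and replaceable tubing.

Take the FCS files home, confirm that the demo configuration matches the quote, and ask for service costs and a customer who runs both bacteria and mammalian cells.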